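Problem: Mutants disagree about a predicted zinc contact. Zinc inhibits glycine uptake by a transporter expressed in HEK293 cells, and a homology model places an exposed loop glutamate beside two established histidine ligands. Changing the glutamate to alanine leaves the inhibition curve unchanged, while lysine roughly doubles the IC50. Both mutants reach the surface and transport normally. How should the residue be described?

Report that the side chain is unnecessary for inhibition and its contact is doubtful. The lysine shift cannot rescue the prediction, because positive charge can act at a distance. A cysteine effect would not rescue it either, since cysteine can create a new contact.

Some sites tolerate losing a ligand, so investigate before deciding. Recheck the modelled loop, mutate other nearby candidates to alanine, and seek a zinc-bound structure. Findings vary between labs, so check this reading in your transporter by comparing each candidate's mutant curve with its distance from zinc.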